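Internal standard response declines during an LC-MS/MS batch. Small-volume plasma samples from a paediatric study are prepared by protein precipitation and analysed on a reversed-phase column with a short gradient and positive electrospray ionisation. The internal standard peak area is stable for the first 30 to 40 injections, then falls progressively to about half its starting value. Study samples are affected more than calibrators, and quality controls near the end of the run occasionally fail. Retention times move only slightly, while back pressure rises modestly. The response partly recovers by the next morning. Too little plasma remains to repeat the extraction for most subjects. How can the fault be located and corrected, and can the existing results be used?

The likeliest fault is ion suppression from phospholipids, which survive protein precipitation and accumulate on the column during short gradients. This fits the rising pressure and greater effect in study samples. Source contamination or charging of the ion optics comes next, followed by internal standard loss in the waiting extracts.

Keep the remaining extracts sealed and cold, and troubleshoot with pooled plasma.

1. Inject fresh neat standard once the response has fallen, then repeat on a clean column. Recovery implicates the column, while a persistently low signal points to the source or optics, which need cleaning. If fresh solution responds normally on the original column, compare fresh and aged extracts to check stability.
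2. Monitor the m/z 184 phospholipid fragment and infuse analyte after the column while injecting blank extracts. A growing dip at the analyte's retention time confirms suppression.
3. Flush the column with an isopropanol-rich solvent and fit a new guard. Add a wash of at least five column volumes at 95% or more organic to each cycle, re-equilibrate fully, and divert the front and wash to waste.
4. Inject less if sensitivity permits. If drift persists, use phospholipid removal plates or supported liquid extraction. Confirm the fix over a full-length mock batch and partially validate the changes.

The existing results may be usable, particularly with a co-eluting stable isotope internal standard, but the late failures suggest incomplete compensation. Plot internal standard area and QC bias against injection order. Under ICH M10, at least two thirds of QCs, and half at each level, must be within 15% of nominal. Passing runs still need evidence that the area ratio holds at the suppression seen in study samples, especially near the quantification limit.

Reinject affected runs with their calibrators and QCs if extract stability and reinjection reproducibility are established, documenting the decision rules first. Otherwise, use validated dilution of the remaining plasma where concentrations allow, and mark unsupported values as not reportable.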